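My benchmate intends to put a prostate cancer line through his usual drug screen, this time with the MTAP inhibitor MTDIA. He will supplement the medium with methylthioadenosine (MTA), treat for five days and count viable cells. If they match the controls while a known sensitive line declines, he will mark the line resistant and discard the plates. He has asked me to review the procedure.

He would be discarding the plates too soon. In MTA-supplemented culture, prostate lines appear resistant to MTDIA at four to six days but respond to nanomolar doses by day 12. His faster control confirms drug activity without validating the duration.

He should compare vehicle, 100 nM MTDIA, 20 µM MTA and the combination, renewing them every 48 hours and counting and replating every four days. I recommend continuing to day 12 and scoring the line as responsive if the combination leaves clearly fewer cells than MTA alone.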